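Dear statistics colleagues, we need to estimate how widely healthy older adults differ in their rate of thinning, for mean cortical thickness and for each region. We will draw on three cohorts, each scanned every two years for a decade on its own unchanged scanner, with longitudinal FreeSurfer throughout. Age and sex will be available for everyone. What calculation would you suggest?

A change of scanner could masquerade as thinning, but your participants stay on one machine. We did pause over reading the scatter in an averaged measure as real. Averaging trims true differences along with error, and in healthy cortex it trims them about equally, so global slopes carry nearly the same share of noise as a typical region's. With brief follow-up, their raw variance would be mostly error.

That problem requires poorly determined slopes. You have six scans over ten years, which makes the error variance of each slope one thirty-fifth of that from a two-year pair. This is comfortably within the conditions where fitted slopes give a serviceable estimate, with only modest inflation.

Use the ordinary calculation for the mean and the regions alike. Remove nonlinear age trends, sex and scanner effects, fit each person's slope in percent per year, and report the variance of those slopes.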